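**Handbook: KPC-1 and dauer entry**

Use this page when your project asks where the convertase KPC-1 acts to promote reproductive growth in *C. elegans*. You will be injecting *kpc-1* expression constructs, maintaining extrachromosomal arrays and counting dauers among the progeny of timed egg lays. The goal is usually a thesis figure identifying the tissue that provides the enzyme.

1. Work at 25°C in a *daf-28* loss-of-function background. The *kpc-1* single mutant hides the defect, and your conclusions will apply to the sensitized strain.
2. Build neuronal, intestinal and muscle constructs. KPC-1 rescues from either neurons or intestine in this assay, so testing just one could mislead you. Convertase rescue varies between labs and is often confined to particular cells, which is why you need your own comparison.
3. Co-transcribe a fluorescent marker, so that a silent array isn't mistaken for a tissue that cannot rescue.
4. Count two or three lines per construct against their array-free siblings. Even muscle is an unsafe negative control, as EGL-3 aimed there partly rescues its own mutant.
5. Treat neurons as the candidate if they alone rescue. Otherwise, call each rescuing construct sufficient. Don't write "secreted", because local processing and undetected promoter leak are also possible.
6. Try deleting native *kpc-1* from each candidate tissue, with single-copy rescue in parallel. This is not a validated route for this assay, and overlapping sources may mask a loss, but it addresses the normal supply. Label your figure "sufficient for rescue" until deletion supports more.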